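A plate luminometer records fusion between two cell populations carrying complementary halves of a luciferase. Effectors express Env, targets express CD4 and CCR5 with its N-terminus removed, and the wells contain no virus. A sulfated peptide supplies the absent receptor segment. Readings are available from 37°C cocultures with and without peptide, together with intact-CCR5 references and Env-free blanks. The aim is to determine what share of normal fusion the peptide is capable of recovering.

Within the reporter's linear range, light above background tracks fusion. Fusion in turn requires Env to bind CD4 and peptide, and then engage the truncated coreceptor. That last engagement appears to take hours.

As a simple model, let engagement occur at rate kθ, where θ is peptide occupancy, and let waiting Env inactivate at rate d. The fraction assembled by time t is

A = [kθ/(kθ + d)] × [1 − exp(−(kθ + d)t)].

Without peptide, θ is zero and nothing assembles. **Only time spent with peptide counts**, so adding it for the last quarter of a preincubation discards three quarters of the opportunity. If d exceeds kθ at 37°C, most Env is lost however long direct coculture runs. Cooling probably preserves Env, but excessive cooling also slows engagement. We therefore want hours with peptide at the warmest temperature that prevents fusion.

1. Determine that temperature for each receptor, including peptide with the truncated form. It should be near 27°C for truncated CCR5 and 18°C for intact CCR5.
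2. Combine the populations and add peptide simultaneously, starting at 200 μM. Keep cell numbers and contact comparable, and match or report coreceptor density, which influences k.
3. Hold for two hours on separate plates at the respective temperatures.
4. Shift to 37°C for two hours, retaining peptide, and read.
5. Subtract Env-free blanks to obtain L. With matched reporter expression, the proportionality constant cancels, giving percent rescue = 100 × [L(truncated with peptide) − L(truncated alone)]/L(intact).
6. Confirm that wells receiving saturating gp41 inhibitor just before the shift stay at background.

Inactivation is inferred, and the kinetics have narrow experimental support. Check the prediction against direct-coculture and late-peptide wells, and increase t until rescue plateaus. Gains may be severalfold for an Env that uses peptide poorly and smaller otherwise. The answer describes capacity under favorable conditions rather than efficiency at 37°C.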